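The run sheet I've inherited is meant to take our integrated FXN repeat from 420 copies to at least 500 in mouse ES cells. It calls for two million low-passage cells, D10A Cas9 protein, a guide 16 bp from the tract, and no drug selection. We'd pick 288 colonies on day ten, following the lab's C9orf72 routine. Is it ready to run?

The handling looks fine, but the routine earned its reputation on a different repeating unit. Repeats don't all answer the same DNA damage in the same way, and without knowing why, I can't assume that a procedure carries over.

The step at risk is the nick. It's attractive because it spares the flanks, and it lengthens C9orf72, yet at FXN it can give no detectable gains. I might pick three plates of perfectly healthy 420-copy clones.

So I want one change before starting: wild-type Cas9, to break both strands beside the tract. That needn't collapse an FXN repeat. Most clones should stay as they are, and something like 3% may gain 100–240 copies, enough for our target. The estimate is rough and other labs have had mixed results, so I'll check the yield on the first plate, with small nickase and untreated arms alongside.

I'll precomplex 120 pmol of protein with 230 pmol of guide and keep the 288 picks for the cut cells. Longer PCR products go for long-read sequencing, including both flanks, where I expect small cut-site indels.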